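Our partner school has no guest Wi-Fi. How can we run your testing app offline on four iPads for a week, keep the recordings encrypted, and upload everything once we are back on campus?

I can't confirm this app's offline support or encryption from here, so test it on campus first. Sign in, download the tasks, switch to airplane mode and record a dummy session. Restart the iPad, check the next day that the recording survives and testing still works, then reconnect and upload. Ask the app's support team whether logins expire within a week.

If that works, I'd run the week like this:

- Set a strong passcode on each iPad, which enables its built-in data protection, and lock the devices away overnight. Disable iCloud backup unless your ethics approval covers it.
- Multiply the dummy session's size by your planned sessions, and leave twice that space free.
- Give each iPad its own range of participant IDs to prevent clashes.
- Turn off automatic updates, and avoid signing out or reinstalling, which can erase unsent recordings.
- If export is available, back up daily by cable to an encrypted university laptop.
- On campus, upload with the iPads plugged in and the app open. Match file counts to your session log and play a few recordings before deleting anything.

If the app needs a connection, use a password-protected phone hotspot or 4G router with the school's permission, checking the signal in the testing room beforehand.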